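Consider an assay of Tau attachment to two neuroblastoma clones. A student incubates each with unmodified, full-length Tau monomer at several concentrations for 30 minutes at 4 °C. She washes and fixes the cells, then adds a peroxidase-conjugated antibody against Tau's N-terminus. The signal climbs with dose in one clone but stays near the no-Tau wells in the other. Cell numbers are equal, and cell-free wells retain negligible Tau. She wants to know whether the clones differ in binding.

A flat curve is suspect when a bulky enzyme such as APEX2 is fused to Tau's N-terminus, where it can prevent attachment, probably by masking a binding region. Such experiments need a C-terminal fusion and a comparison of orientations. Here, however, Tau carries nothing while it binds, and the peroxidase arrives only after washing and fixation. The ordinary analysis therefore applies. Subtract each clone's no-Tau background, plot the remainder against concentration, and compare replicate curves. The student can report that one clone binds Tau while the other shows little detectable binding under these conditions.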